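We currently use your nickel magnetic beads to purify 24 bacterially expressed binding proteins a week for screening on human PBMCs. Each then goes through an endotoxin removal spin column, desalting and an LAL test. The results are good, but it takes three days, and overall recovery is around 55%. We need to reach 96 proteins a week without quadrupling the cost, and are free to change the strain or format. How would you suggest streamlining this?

I'd move expression into ClearColi BL21(DE3), run the bead purification in 96-well plates, and replace the spin columns with loose polymyxin B resin. ClearColi's modified LPS doesn't activate human TLR4, but its preparations can still stimulate monocytes, probably through lipoproteins acting on TLR2. Polymyxin can strongly reduce this, though results may vary by protein.

1. Grow 2 to 4 ml cultures in four 24-deep-well plates, adjusting for the yield you need. ClearColi grows at roughly half the usual rate, so start with LB containing 10 g/l NaCl and induce overnight at 20 to 25°C.
2. Lyse chemically with a nuclease present, clarify, and transfer to one 96-deep-well plate. Use endotoxin-free reagents and fresh beads.
3. Bind for 30 minutes and wash four times with 20 mM imidazole, keeping the final washes detergent-free. Titrate the beads down to what you need, since saturating a small amount saves money and evens out yields.
4. Move the beads to a clean plate, elute in 50 to 100 µl with 250 mM imidazole, and exchange into PBS using a desalting plate.
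5. Add polymyxin resin, washed twice in PBS. Start with 200 µl per mg of protein, at about 1 mg/ml, mixing for 8 hours at room temperature. Remove the resin, sterile filter and quantify.
6. Include an empty-vector preparation and an irrelevant binder on every plate, and check their IL-6 or TNF induction on PBMCs. ClearColi's lipid IVA still reacts in LAL, so that test becomes misleading. Check hits on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, aiming for buffer-level signal at your working dose. TLR4-only reporters miss these contaminants, and ordinary THP-1 reporters may respond weakly.

Purification should then fit into two days. Before switching, compare eight to twelve known binders by both routes for recovery, activity and PBMC background. If the blank is active, try fresh resin or add two or three cold 0.1% Triton X-114 washes on the nickel beads, then rinse thoroughly, as residual detergent kills cells.

Those washes are also the best alternative if ClearColi yields disappoint, letting you keep your current strain and use plate-based LAL. For binders that need disulfides or an Fc, or if background persists, secretion from suspension HEK293 cells in deep-well plates is often better, although the medium costs more.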